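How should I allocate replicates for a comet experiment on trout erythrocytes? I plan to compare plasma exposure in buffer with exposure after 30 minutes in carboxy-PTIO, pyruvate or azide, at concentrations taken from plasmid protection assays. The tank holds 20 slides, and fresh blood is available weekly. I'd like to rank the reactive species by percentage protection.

Before counting slides, notice that your doses come from a system with nothing alive in it. A reagent that shields a purified molecule can harm a cell, producing the very signal it was meant to lower. That bias recurs in every replicate, so repetition won't remove it.

Your ranking would penalise any scavenger that breaks erythrocyte DNA, making its target seem unimportant. Carboxy-PTIO protects plasmid, yet alone can cause heavy comet damage in lymphocytes. Findings in other cells and laboratories are mixed, so for trout this is a suspicion to test.

Spend the first week on unexposed cells: each scavenger, its solvent, buffer and a positive control, matching dose, embedding, time and temperature. Reduce any dose that raises the baseline and recheck it on plasmid, or replace the compound.

Then run each scavenger beside its vehicle at zero and three exposure times below the assay's ceiling. Duplicates take 16 slides per run. Do at least three independent experiments for each.

Calculate protection as 1 − (S − S₀)/(V − V₀), where S and V are the exposed scavenger and vehicle scores, and S₀ and V₀ their unexposed scores. Plot raw damage first, and use the formula only when baselines are low and similar, because a toxic scavenger's high, flat curve would score as complete protection.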